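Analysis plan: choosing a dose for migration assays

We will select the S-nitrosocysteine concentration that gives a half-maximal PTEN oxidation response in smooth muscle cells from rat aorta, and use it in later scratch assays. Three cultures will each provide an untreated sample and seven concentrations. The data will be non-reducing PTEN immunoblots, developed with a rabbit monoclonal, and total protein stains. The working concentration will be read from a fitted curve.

Fitting oxidized/(oxidized + reduced) without checking detection could lead us to choose too high a dose. In this system, antibody AB_390810 detects oxidized PTEN poorly, so the ratio underestimates oxidation. Other antibodies remain an open question, and we will test ours before fitting.

Every lysate, including controls, will be split and shaken with or without 20 mM DTT for 30 minutes at 25°C. Aliquots will be quenched in non-reducing sample buffer containing 100 mM maleimide, and equal loads will be blotted together. Signals will be normalized to total protein, never to summed PTEN.

DTT should restore the control signal at each concentration. Where it does not, we will investigate protein loss, irreversible oxidation or incomplete reduction before fitting.

If the summed bands without DTT match the DTT signal throughout, we will fit the usual ratio. If they fall short and DTT restores the signal, we will fit 1 − (treated reduced band/untreated reduced band) from the no-reductant lanes. Since this index is uncalibrated, we will then define our working dose as the one giving half-maximal loss of reduced PTEN.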